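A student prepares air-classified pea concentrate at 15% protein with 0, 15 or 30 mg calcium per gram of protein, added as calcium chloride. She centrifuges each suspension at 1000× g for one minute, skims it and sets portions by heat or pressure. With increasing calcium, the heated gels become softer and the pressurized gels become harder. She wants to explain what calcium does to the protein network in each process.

Question 1. Why can she not yet conclude that calcium weakens the heated network?

Hardness reflects flaws in a specimen as well as the strength of its network. Calcium can make the raw suspension a weak gel that keeps its bubbles through a short centrifugation. Those bubbles merge into voids during heating but shrink under pressure. The heated gels with calcium can therefore test softer every time, even if the material between the voids is no weaker.

Question 2. What should she measure?

She should first test each raw suspension for tan δ, the loss modulus G″ divided by the storage modulus G′. Values below one warn that air may be held. After setting, she should locate the linear range by strain sweep and compare G′ at one frequency, such as 1 rad/s, on a roughened plate. Next she should compress matching cores twice for hardness and cohesiveness, which is the second force area over the first. Finally, she should photograph whole cross-sections of every treatment, since electron micrographs sample too small an area. The modulus and photographs matter most, because G′ is generally less sensitive to voids and the photographs show them directly.

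Question 3. How should she interpret and check the results?

Higher G′ and hardness together support reinforcement, without proving calcium bridging. Lower values of both, with no visible voids, make a weaker network plausible. Lower hardness and cohesiveness with stable G′ and growing voids suggest defects, although coarse aggregation may contribute.

If voids differ, she can degas first and add calcium gently, always remixing gently after centrifuging. That control has not been validated, so she must see whether voids decrease and hardness recovers. She also needs a pH-matched control, because calcium chloride lowers pH. Lastly, she should weigh expelled liquid, since losing a mass fraction s can raise protein concentration c as high as c/(1 − s) and add firmness.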